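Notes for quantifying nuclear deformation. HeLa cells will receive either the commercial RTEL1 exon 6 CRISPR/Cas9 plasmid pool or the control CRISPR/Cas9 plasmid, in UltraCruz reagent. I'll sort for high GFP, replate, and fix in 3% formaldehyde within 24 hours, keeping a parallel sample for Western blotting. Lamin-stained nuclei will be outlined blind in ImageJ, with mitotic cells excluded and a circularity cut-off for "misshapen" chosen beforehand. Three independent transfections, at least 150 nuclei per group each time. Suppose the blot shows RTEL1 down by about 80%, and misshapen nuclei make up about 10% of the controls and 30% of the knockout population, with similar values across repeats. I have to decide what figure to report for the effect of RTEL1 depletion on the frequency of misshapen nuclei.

Let's first ask what else separates our groups. Both experience the reagent, Cas9, GFP and sorting, so those effects are accounted for in the 10% baseline. The RTEL1 guides also cut DNA, whereas a non-targeting control does not, and some cuts could be off target. To explain our result, that damage would have to deform an extra fifth of all nuclei. Off-target cuts are usually much less efficient than intended ones, and most isolated breaks are repaired without gross changes in shape. Cutting could contribute a little, but the confirmed loss of a protein needed for replication and telomere maintenance is the likelier explanation. A rescue or a guide cutting a neutral locus would strengthen the attribution.

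Next, our population is only 80% depleted, so should we scale up? If a fifth of the cells were untouched and the rest were null, we would infer 35% misshapen among the nulls. That is a small change, and the blot cannot distinguish this mixture from partial depletion in every cell. We should keep the measured value.

We therefore report that misshapen nuclei rose from about 10% to about 30%, an increase of 20 percentage points, or roughly threefold, in GFP-sorted populations with RTEL1 reduced by about 80%. We take the confidence interval from the three paired transfections and state the circularity cut-off and the time of fixation.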